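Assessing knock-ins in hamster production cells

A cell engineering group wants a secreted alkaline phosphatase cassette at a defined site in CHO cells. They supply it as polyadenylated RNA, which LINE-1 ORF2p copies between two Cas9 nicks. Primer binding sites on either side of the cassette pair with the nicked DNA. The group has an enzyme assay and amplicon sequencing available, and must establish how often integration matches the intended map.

Most people would borrow binding sites of about 13 nt from prime editing, select expressing cells and sequence one convenient junction. This can greatly overstate precision. ORF2p binds poly(A) preferentially and tolerates mismatches, so first-strand synthesis can apparently begin on the tail, even from a flap that is not T-rich. Expression survives, but around half of first-strand junction reads may carry errors while the other end is over 95% correct.

Begin instead with both sites near 30 nt. First-strand accuracy can then approach four reads in five with little change in insertion rate, whereas 50 nt sites can depress that rate.

Amplify each boundary from independent transfections, retaining products tens of bases longer or up to 80 bp shorter than expected. Score each as indel-free reads divided by all quality-passing reads. Extra sequence from between the first-strand site and the tail argues for lengthening that site, while other persistent errors call for different guides. Verify the cassette with long reads.

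This guidance has slender support, drawn from human cells, so compare lengths directly at the hamster locus.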